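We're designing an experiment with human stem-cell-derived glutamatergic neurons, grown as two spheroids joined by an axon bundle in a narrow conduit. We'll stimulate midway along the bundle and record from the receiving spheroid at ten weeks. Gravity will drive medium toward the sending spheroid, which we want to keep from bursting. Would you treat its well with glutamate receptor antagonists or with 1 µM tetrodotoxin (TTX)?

You are relying on flow through a crowded passage to keep a treatment away from something that must go on working. Living material can obstruct and redirect that flow, leaving sheltered spaces where diffusion wins. It is therefore worth asking of each treatment whether a small escape would matter.

An escape of TTX would matter, because your bundle needs sodium channels to respond. In mouse hippocampal microchannel cultures, upstream TTX removes the great majority of evoked responses despite a counterflow, probably by reaching the stimulated axons. For your cells and conduit this is only a suspicion. If it holds, however, you would underestimate the connection and perhaps blame immature neurons, with normal spontaneous firing in the receiver giving no warning.

I would choose the antagonists, which suppress synaptically driven bursts without stopping conduction. Start with CPP and CNQX at 50 µM each, and keep the receiving well about 2 mm higher. Compare evoked activity in both spheroids before dosing and at least 20 minutes afterwards, alongside a sham exchange. Thick tissue may need longer. The sender's evoked bursts should disappear and the receiver's response should remain, and you should confirm both before committing the batch.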